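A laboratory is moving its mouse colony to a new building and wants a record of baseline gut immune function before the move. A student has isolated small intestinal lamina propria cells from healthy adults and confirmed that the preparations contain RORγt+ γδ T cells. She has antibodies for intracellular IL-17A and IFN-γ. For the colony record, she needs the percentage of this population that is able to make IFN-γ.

**1. How should she stimulate the cells?**

She should give mouse IL-23 (40 ng/mL) for 3 hours at 37°C without a transport inhibitor, then add PMA (50 ng/mL), ionomycin (750 ng/mL) and monensin (GolgiStop, 1 µL/mL) for another 3.5 hours.

**2. Why not use PMA/ionomycin alone?**

Unprimed cells make almost no IFN-γ, so capable cells would be recorded as nonproducers.

**3. Could IL-12 replace IL-23?**

It would lower her count, mainly by missing cells that make both IL-17A and IFN-γ. Evidence for the gap is limited, so she should check it in paired wells.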